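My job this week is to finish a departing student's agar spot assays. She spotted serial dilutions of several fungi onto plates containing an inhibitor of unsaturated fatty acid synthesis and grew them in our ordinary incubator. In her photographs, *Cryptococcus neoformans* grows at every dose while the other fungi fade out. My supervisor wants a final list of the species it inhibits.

I cannot exclude *Cryptococcus* from plates grown only in air. Tissue contains about 5% CO2, which reshapes this yeast's membranes and may uncover sensitivity. I will spot one suspension onto two buffered dose series without fatty acid supplements, then incubate one in air and one in 5% CO2, both at 35°C for 72 hours. Each needs its own well-grown, drug-free control. A repeatable fourfold or larger fall in the inhibitory dose would convince me. The precedent is slim, but I will list the species as unaffected only if both series fail.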